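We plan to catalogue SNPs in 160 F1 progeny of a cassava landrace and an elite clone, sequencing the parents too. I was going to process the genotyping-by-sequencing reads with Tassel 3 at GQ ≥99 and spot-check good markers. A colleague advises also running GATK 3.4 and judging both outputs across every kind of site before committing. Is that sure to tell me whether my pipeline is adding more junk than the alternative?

Yes, it will show an excess of SNPs that don't fit inheritance. Without it, you could keep about 30 times more spurious SNPs than GATK gives at GQ ≥20 and never notice, because they lie at sites inferred to be monomorphic while good markers look equally accurate. It won't certify every genotype, since errors that obey Mendel escape it and it hasn't been benchmarked against independent genotyping.

1. Clear both call sets of unrelated plants, repeats and sites fixed for the non-reference allele.
2. Try several GQ cutoffs, requiring about 80% of plants called per site. Don't filter on minor allele frequency (MAF).
3. Where 20–80% of called plants are heterozygous, count minor-allele homozygotes for MAF ≤0.37 and homozygous parents for higher MAF. Choose cutoffs that equalise the callers' total calls here.
4. Where over 80% are heterozygous, count homozygous progeny. Tassel does better in this class.
5. Where under 20% are heterozygous, count the SNPs and their minor-allele calls. This matters most.

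If Tassel has several times more SNPs in step 5, discard those sites, or move to GATK and recount. If both have many, discard them whichever you use.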